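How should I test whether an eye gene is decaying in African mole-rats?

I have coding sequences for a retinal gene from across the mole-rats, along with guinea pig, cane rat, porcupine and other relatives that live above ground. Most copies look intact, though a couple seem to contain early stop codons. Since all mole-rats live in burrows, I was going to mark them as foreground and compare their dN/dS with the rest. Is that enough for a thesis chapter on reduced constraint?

Run RELAX on each major mole-rat subclade separately before you believe any result for the whole group. The model is ω(test) = ω(reference)^K, with ω standing for dN/dS, so K < 1 means relaxed and K > 1 means intensified. Your labelling would allow just one K for every burrower. One lineage could pull it significantly above 1 and hide real relaxation next door, with nothing in the p-value or convergence to warn you. There is too little evidence to say how common that is, so check it in your own data.

1. Confirm the stops against raw reads, look for frameshifts and splice-site mutations, and put them all on the tree. Mutations that are not shared suggest independent losses. Keep any pseudogenes that align, with the damaged codons masked.
2. Choose your groups now, from the deepest well-supported splits. Don't cut down to a few short branches, because you will have little power.
3. Do your planned run, but consider it provisional.
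4. Make each group the test set in turn, internal branches included. Explicitly select the same above-ground rodents as reference every time, and leave the other mole-rats unlabelled so that they stay out of both sets.
5. Correct the p-values, for example with Holm's method, and line up the K estimates. If they fall on the same side of 1, the overall run is a reasonable summary. If they don't, write up each group, make no claim about mole-rats generally, and redo the overall run without the suspected driver.
6. Compare everything with your mutation map and branch-model dN/dS. Intensification where there are pseudogenes should send you looking for mixed regimes or alignment errors.
7. Rerun without the pseudogenes to see whether intact copies are relaxed too. Then try the same groups on related retinal genes to see whether the effect is specific to yours.

In the chapter, call nonsignificant results inconclusive. Be careful with "decaying", too, since intact, expressed genes can have K < 1. For copies too eroded to align, skip RELAX and present the inactivating mutations.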